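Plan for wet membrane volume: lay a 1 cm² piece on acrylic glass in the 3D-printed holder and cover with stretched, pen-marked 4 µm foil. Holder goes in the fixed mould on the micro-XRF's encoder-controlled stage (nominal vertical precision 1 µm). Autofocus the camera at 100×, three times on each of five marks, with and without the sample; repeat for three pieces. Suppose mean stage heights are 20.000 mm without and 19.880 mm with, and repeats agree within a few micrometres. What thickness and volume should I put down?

Let's start with the subtraction: 20.000 minus 19.880 mm is 0.120 mm. The sign makes sense, since the stage must drop to bring a raised mark back into focus. We focus on the same marks on the same foil both times, so its 4 µm cancels. With the marks on top, we aren't focusing through water or membrane, so there is no refractive correction either.

Could the stage or holder give us a repeatable but wrong distance? A fixed offset cancels, while a scale error wouldn't. However, we would need a scale error of several percent to shift the answer by even 5 µm, which is implausible for a working encoder over this travel. The printed holder needn't be dimensionally accurate, because it only has to sit in the same place. The fixed mould provides that, and agreement across separately loaded pieces argues against appreciable reseating error. A shim of known thickness would confirm the scale if we wanted a calibration record.

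Now, what else changes when we insert the sample? We add wet interfaces, and the foil has to rest on the membrane instead of the acrylic. Trapped water would make us read high, whereas foil pressure or a gap under the foil in the blank would make us read low. These needn't cancel, but a 10% error takes about 12 µm. A thin, smoothed foil should leave much less than that, and puddles, wrinkles or tenting would usually show up as disagreement among marks and pieces. We just need the marks over the membrane and the foil lying in contact both times.

So we put down a wet thickness of 120 µm, uncertain by a few micrometres. Multiplying 0.0120 cm by 1 cm² gives 0.012 cm³, or 12 µL per piece. That is the total wet volume, including pores, and its uncertainty should also include that of the cut area.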